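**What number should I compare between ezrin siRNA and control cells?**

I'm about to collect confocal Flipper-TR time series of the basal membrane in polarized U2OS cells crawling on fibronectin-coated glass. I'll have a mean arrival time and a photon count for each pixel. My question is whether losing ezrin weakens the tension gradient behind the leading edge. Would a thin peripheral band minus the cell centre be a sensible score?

That score mixes two features. Basal images on glass have a high-lifetime rim, 1–2 µm wide, that persists at retracting edges and after actin arrest. The gradient from protrusion runs more than 10 µm back from the front. A knockdown could lose that gradient and still score well on the rim alone.

Do this for each siRNA:

1. Take frames 10 minutes apart, since illumination can stop protrusion.
2. Sort edges into protruding and retracting, using a 0.2 µm/min threshold.
3. Bin pixels by distance from each edge type. Average each bin as Σ(nτ)/Σn, where n is photon count and τ is mean arrival time.
4. Compare the curves. Without a rim, use all pixels. If both curves continue downward past a rim, try an actin-arrested reference.
5. If both have rims but only the protruding curve continues downward, start by fitting a line from 2–3 µm to 10–12 µm inward. Those limits haven't been validated, so move them to match your linear stretch.

Then compare the per-cell slopes between knockdown and control.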